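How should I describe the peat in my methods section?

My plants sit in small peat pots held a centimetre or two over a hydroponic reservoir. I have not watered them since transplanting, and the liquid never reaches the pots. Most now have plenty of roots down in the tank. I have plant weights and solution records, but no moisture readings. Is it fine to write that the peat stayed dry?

Best answer: Calling it dry could put you out by 40 percentage points or more. Surface tension pulls wet roots together, and the channels between them carry solution upward. Just three bundled roots can keep a pot above 70% water by volume across your gap, even if it was under 30% before they crossed.

Look under the lid without raising the plants, because raising them can make bundles. Count the pots with no roots in the liquid, those with roots hanging separately, and those with an unbroken wet bundle. Weigh some of each, oven dry them and reweigh. Divide the grams lost by pot volume in cubic centimetres and multiply by 100. Don't guess a value for the pots with separate roots.

In your methods, give the gap, pot height, and each group's count and moisture, and say whether roots formed a wick. Next time, sample just after transplanting too.

Those percentages are only loosely established, so try teasing a few bundles apart. If wicking is responsible, those pots should become drier than untouched ones.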